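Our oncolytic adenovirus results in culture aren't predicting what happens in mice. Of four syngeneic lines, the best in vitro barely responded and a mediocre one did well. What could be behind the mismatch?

Most likely your dish measures infection and direct killing, while your mice measure an immune response. Human adenovirus replicates poorly in most mouse cells, so syngeneic efficacy often depends more on the tumor's immunogenicity. I'd consider these causes in order:

1. The immune environments differ. A little infection can tip an inflamed tumor into rejection, while a cold, myeloid-rich one resists. Compare CD8 and myeloid infiltrates before treatment and a week after, and consider adding checkpoint blockade for the poor responder.
2. Delivery differs. Dense or necrotic tumors leak or trap virus, and CAR expression can change in vivo. Stain for E1A at 24 to 48 hours, and try slow injections along several tracks if coverage is patchy.
3. Faster tumors outrun treatment. Compare control doubling times and start at matched volumes, around 50 to 100 cubic mm.
4. The culture ranking is misleading. Killing at high MOI can reflect toxicity without viral spread, so measure infectious yield at 72 hours against a 4-hour baseline. Conversely, a line with little reporter signal or killing may still express E1A and become more visible to T cells. Check each line for E1A, surface MHC I and CD80 at about MOI 100 versus mock, without gating on a reporter.

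Start with the two discordant lines, taking tumors on day 2 for E1A and day 7 for flow. Then deplete CD8s in the responder. Similar infection in both, with benefit lost on depletion, would make a strong case for immunity.

A nonreplicating virus arm helps test whether replication contributes, though an E1-deleted vector also removes any effect of E1A expression. If you need to model oncolysis itself, use human xenografts or Syrian hamsters.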